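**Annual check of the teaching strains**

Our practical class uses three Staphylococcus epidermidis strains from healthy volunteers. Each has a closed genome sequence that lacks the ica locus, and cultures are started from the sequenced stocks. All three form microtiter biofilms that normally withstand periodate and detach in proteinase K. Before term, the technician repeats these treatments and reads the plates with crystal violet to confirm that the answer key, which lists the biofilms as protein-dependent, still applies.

Use the ordinary two-reagent comparison. It can mislead with strains capable of making poly-N-acetylglucosamine (PNAG), whose biofilms may withstand periodate while depending on both PNAG and protein. These three lack the genes for making PNAG, so that concern does not apply.

1. Grow replicate wells in the medium and for the time used in class, because matrix composition changes with growth conditions. Include sterile blanks and reference biofilms with known responses to show that the reagents work.
2. Wash gently, so that loose cells are not counted as biofilm.
3. Incubate one set for two hours at 37°C with 100 µg/ml proteinase K in 20 mM Tris, 100 mM NaCl, pH 7.5. This tests whether protein holds the cells in place.
4. Incubate another set for the same time and at the same temperature with 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5. This confirms the result students should see.
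5. Run each buffer alone in matching wells, since soaking and handling can also dislodge cells.
6. Wash, stain, and subtract the blank absorbance. Express the percentage lost as 100 × (1 − treated/control), and compare it with the spread among replicates. Regrow any strain whose control is near background, because it has too little biomass to score.
7. Record protease-sensitive, periodate-resistant biofilms as protein-dependent and PNAG-independent, and approve the key. No additional enzyme or blot is required.
8. Repeat unexpected results. Periodate is nonspecific, so removal in these strains could point to another carbohydrate. If neither reagent works, leave the matrix unresolved.

Revisit this entry if an ica-positive strain joins the set. Periodate misses PNAG in some laboratories and apparently not in others, so check the newcomer with periodate and the PNAG-cleaving enzyme dispersin B in parallel, supported by an anti-PNAG blot.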